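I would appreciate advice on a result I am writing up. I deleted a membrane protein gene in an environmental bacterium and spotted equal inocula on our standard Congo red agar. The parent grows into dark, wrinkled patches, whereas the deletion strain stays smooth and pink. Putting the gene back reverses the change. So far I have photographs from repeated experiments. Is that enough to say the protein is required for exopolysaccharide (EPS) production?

For now, you can describe the appearance but should leave its cause open. Ordinary Congo red concentrations of 20–30 µg/mL can inhibit cells with a compromised envelope, and a patch that grows poorly has less to stain. Putting the gene back would restore dye resistance too, so your rescue fits either explanation. The second and third steps below matter most.

First, spot the parent, deletion strain, complemented strain and a known EPS-deficient strain on matched agar with and without dye. Judge growth and color separately.

Second, count survivors even if the patches look healthy, since a heavy inoculum can mask substantial losses. Spread tenfold dilutions on 1.5% agar with and without Congo red, in three replicates. Each strain's plating efficiency is its colony-forming units per mL with dye divided by the value without dye. Divide the parent's efficiency by the mutant's to express fold sensitivity.

Third, examine EPS on separate 0.5% agar plates, one set with 50 µg/mL calcofluor white and another with 20 µg/mL trypan blue. These are starting conditions for Myxococcus xanthus, grown for five days at 33°C, so adapt them to your organism. The strains must grow comparably, and the negative control must stain poorly. Use less dye if growth is inhibited.

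Fourth, if the mutant is sensitive and your organism is Gram-negative, probe its barrier with several antibiotics. Increased susceptibility to bulky or hydrophobic ones, such as vancomycin and rifampin, but not to small ones, such as ampicillin, points to a leaky outer membrane.

If survival falls while the other stains look normal, write "Congo red sensitivity with no detectable EPS defect." If several stains are weaker despite comparable growth, write "reduced EPS." You may find both defects, and plate stains can overlook small changes. Evidence on how often this sensitivity misleads is thin, so let your own counts decide.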